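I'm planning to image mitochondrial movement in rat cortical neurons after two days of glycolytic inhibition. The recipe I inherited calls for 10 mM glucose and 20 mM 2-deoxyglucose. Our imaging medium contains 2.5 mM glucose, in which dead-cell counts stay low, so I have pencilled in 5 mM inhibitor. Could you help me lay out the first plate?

Use that plate to check survival, because 2.5/5 mM may kill neurons that 10/20 mM spares. At an unchanged ratio, toxicity can rise as glucose falls, and glucose that suffices alone can become inadequate with inhibitor present.

Run 10/20, 5/10 and 2.5/5 mM for 48 hours, each beside the same glucose with mannitol substituted for inhibitor. Score propidium iodide-positive over Hoechst-positive nuclei across independent preparations, since these doses are not established for rat cortex. Choose a mixture without excess death, supplementing your medium's glucose if necessary, and confirm that it inhibits glycolysis.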